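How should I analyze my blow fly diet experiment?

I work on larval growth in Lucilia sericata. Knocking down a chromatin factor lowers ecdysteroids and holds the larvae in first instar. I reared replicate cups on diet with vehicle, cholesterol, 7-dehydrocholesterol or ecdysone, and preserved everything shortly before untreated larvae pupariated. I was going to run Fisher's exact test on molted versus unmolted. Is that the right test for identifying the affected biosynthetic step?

Your choice of outcome matters more than your choice of test. A knockdown leaves some working enzyme, and loading it with either sterol can lift the majority into a small second instar even if the entire pathway is turned down. You could get a tiny p-value and mistakenly conclude that cholesterol supply is the problem.

Sort your specimens into all three instars using the posterior spiracles, and note their sizes. With V, P and E as the third-instar shares on vehicle, precursor and ecdysone, report (P − V)/(E − V) and its variation among replicates. One means full rescue. If E is low, fix hormone delivery before interpreting anything.

Should cholesterol match ecdysone, rear another batch onward, since essentially normal development would implicate uptake or trafficking. Poor cholesterol rescue with full 7-dehydrocholesterol rescue puts the last limiting step between them. If only ecdysone succeeds, your panel cannot separate a later block from an overall decline. Add 5β-ketodiol and 5β-ketotriol, expecting a sudden switch for the former and successive gains for the latter.

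Only a few fruit fly knockdowns underpin these readings, so also measure the biosynthetic transcripts in dissected ring glands.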